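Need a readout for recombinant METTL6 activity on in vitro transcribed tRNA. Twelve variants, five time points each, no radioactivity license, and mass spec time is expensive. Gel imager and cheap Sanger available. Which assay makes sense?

Use fluorescent primer extension, since m3C32 stalls AMV reverse transcriptase and 60 samples fit on a few gels. Extend a Cy5 primer (or whichever dye your imager reads) on 1 to 2 pmol of tRNA, resolve on 15% urea PAGE, and quantify stop over stop plus read-through. Don't substitute ProtoScript II, which tends to read through m3C and leave a mismatch.

Establish wild-type activity first, because METTL6 needs seryl-tRNA synthetase for efficient methylation. Start around 1 µM each of refolded tRNA-Ser, METTL6 and synthetase with 100 µM SAM at 37 °C, sampling over an hour. Include no-SAM and no-enzyme controls.

Sanger after read-through RT-PCR (ProtoScript II in its supplied buffer, 1 mM dNTPs, 42 °C) works for rough ranking but misses mismatches below about 10%. MTase-Glo is better for detailed kinetics if you can borrow a luminometer. Save mass spec for confirming the wild-type product.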